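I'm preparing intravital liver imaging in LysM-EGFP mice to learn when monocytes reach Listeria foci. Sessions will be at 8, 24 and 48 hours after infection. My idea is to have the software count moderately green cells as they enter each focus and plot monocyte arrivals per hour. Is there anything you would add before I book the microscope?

Your counts will come from a reporter that both neutrophils and monocytes express, so the software is really counting any cell within an intensity window. In the C57BL/6 spleen, monocytes are the dimmer of the two before infection, but that distinction is lost in established systemic listeriosis. If the liver behaves similarly, neutrophils would contaminate your arrival curve. Whether it does is something you need to test.

Isolate liver leukocytes from about three uninfected animals and about three per imaging time, at your usual dose. Include the 8-hour point, since nobody should assume when the overlap starts. Label with a live/dead dye, CD11b, Ly6C and the Ly6G clone 1A8. Avoid RB6-8C5, which recognises both cell types. Assign identities from the antibodies, then overlay EGFP for the two populations using one unsaturated acquisition setting.

Where they resolve in both control and infected livers, choose a window for that time point and validate it under your objective. Wherever they overlap, green-only counts are myelomonocytic arrivals. Book the cytometer first, and add a monocyte label for any session that fails the test.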